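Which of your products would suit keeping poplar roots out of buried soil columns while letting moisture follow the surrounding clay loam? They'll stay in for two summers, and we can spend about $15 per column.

I don't sell products, but I'd use woven nylon or polyester mesh with 25 to 40 µm openings, sold as filter or bolting cloth by suppliers such as Sefar. It stops poplar roots while passing water and fungal hyphae. Polyester is a little more durable, though both should last two summers underground. Avoid landscape fabric, which roots can penetrate, and herbicide-treated barriers.

Fit it over PVC drainpipe with large windows cut in the sides, covering the bottom too. For a column 10 cm wide and 30 cm deep, allow roughly $4 to $6 for pipe, $4 to $8 for mesh bought by the metre and $2 for adhesive. For larger columns, a heat-sealed mesh sleeve without pipe is cheaper, though easier to puncture.

Roots usually get in at seams or over the top, so bond every edge with epoxy on roughened pipe and leave a 3 to 5 cm rim above ground. Pack the columns to field density, backfill snugly with sieved soil and water them in, since air gaps block capillary flow.

Expect the columns to stay somewhat wetter than their surroundings in dry spells, because no roots are drawing water inside. Keeping them narrow helps. Even well-packed loam can also lose contact with mesh as it dries, probably by shrinking, which strands water inside. Your clay loam may do the same, so bury a few spares and compare water content inside and just outside them during a dry spell. Check them for root entry after the first summer.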